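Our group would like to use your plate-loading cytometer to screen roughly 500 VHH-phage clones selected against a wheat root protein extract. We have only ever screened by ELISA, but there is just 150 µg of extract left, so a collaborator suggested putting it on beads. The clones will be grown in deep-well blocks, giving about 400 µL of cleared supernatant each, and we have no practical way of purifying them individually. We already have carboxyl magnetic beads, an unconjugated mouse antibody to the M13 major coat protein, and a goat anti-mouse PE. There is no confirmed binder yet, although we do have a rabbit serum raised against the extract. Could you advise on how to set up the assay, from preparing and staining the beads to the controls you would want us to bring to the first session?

Beads should work well with unpurified supernatants. I would use the first session for a small pilot.

1. Exchange the extract into amine-free buffer if it contains Tris or glycine. Activate the beads with EDC and sulfo-NHS in MES at pH 6 for 20 minutes, wash, and couple for two hours.

2. Start with 5 to 10 µg per million beads, assuming roughly 6 µm beads. At 5,000 per well, the screen needs about three million beads and 15 to 30 µg. Quench with Tris, block with 1% BSA, and prepare BSA-only beads alongside.

3. Incubate beads with 50 µL of diluted supernatant for an hour, shaking.

4. Without washing, add anti-M13 to about 1 µg/mL and shake for an hour. This can make background lower and less dependent on titre, probably because free phage absorb excess antibody.

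5. Wash three times on a magnet with PBS containing 0.05% Tween 20. Stain with PE secondary at 2 µg/mL for 30 minutes and wash twice. Record median PE from at least 500 singlets.

Bring unstained beads, no-phage controls, irrelevant VHH-phage grown identically, unselected and final-round phage pools, and a dozen clones. The best order may depend on your beads and buffer, so run irrelevant phage at 10^8 to 10^10/mL with and without washes before anti-M13. Choose the flattest, least variable background, checking that the final-round pool still stands out, since competition could dim binders too.

Test phage at 1:2, 1:10 and 1:100 on both bead types to choose the screening dilution. Your rabbit serum will confirm coating, but needs a fluorescent anti-rabbit secondary and a normal rabbit serum control. Confirm eventual hits at matched titre.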